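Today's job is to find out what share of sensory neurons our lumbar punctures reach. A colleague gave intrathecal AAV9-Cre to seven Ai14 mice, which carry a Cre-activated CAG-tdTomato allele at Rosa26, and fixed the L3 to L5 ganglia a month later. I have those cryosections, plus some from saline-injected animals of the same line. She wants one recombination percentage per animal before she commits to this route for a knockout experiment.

A fluorescence count is only trustworthy when expressing cells contain enough protein to stand apart from their neighbours. Intrathecally delivered, Cre-dependent GluCl with a fluorescent tag can fall short of this even after immunostaining. One then has to count by hybridising to the tag's transcript, with a negative probe defining background.

Where does my signal come from? The virus supplies only Cre. The fluorescence comes from the mouse's own Ai14 allele, which fills the cell with soluble tdTomato once recombined. Even a lightly transduced neuron becomes bright if it recombines, so hybridisation would solve no problem here.

I will therefore count red cells in the normal way. I will counterstain for NeuN, choose one exposure for all slides, and draw outlines in the NeuN channel so that brightness does not steer my selection. For each animal, I will score 300 or more neurons and calculate 100 × red neurons / neurons scored. The saline group will show any spontaneous recombination, which I will report alongside her percentages.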